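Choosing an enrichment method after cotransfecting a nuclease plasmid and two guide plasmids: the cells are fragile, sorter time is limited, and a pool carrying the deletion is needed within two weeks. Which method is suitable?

I would use a short puromycin selection, with the resistance gene on the nuclease plasmid. It needs no sorter and spares fragile cells the handling. If your plasmid lacks the marker, add a puromycin resistance plasmid at about 10% of the total DNA.

1. Run a kill curve now, starting around 0.25 to 4 µg/mL, and choose the lowest dose that kills untransfected cells in two to three days.
2. Premix the plasmids before adding reagent, using about 2:1:1 nuclease to guides by mass. Transfect several wells so you can pool survivors.
3. Start selection at 24 hours, or 48 if the cells look stressed, alongside an untransfected control.
4. Remove the drug once that control is dead, usually after 48 to 72 hours, because resistance is transient.
5. Let the cells recover at high density, with conditioned medium if sparse.
6. Around days 7 to 10, test by PCR across the deletion junction, and measure the remaining intact allele by qPCR or digital PCR. Junction PCR alone favours the short product and overstates deletion.

Expect a mixture of deletions, small indels and inversions. Some survivors may also lack a guide, since even premixed plasmids are not always expressed together. If deletion is low, put both guides on one plasmid, ideally with the nuclease and resistance gene, rather than adding more DNA.

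If the cells tolerate puromycin poorly or are already resistant, cotransfect a surface marker such as truncated CD4 and enrich with magnetic beads at 48 hours. Sorting is best kept as a fallback, using a 100 or 130 µm nozzle at low pressure.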